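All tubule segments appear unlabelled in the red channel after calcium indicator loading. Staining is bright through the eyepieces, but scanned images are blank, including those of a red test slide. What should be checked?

The fault is almost certainly in the scanning or detection path. Bright staining through the eyepieces shows that the dye is there, and a blank test slide rules out the preparation. Most likely, the microscope is still set for viewing by eye.

Focus on the test slide, start a live scan, and check these in order:

- Switch the port selector to scanning, move the epifluorescence cube out of the path, and confirm that shutters and enclosure interlocks are set for imaging.
- Check that the red detector is on, assigned to the displayed channel and given sensible gain and offset. Reset it if lamp light has tripped its overload protection.
- Confirm that the laser is emitting, using a power meter at the objective. Most red dyes suit 561 nm on a confocal. A multiphoton laser must also be mode-locked.
- Make sure the dichroic and emission filter pass roughly 580 to 650 nm, and open the pinhole if there is one.

The quickest way to narrow it down is to scan a green slide. If that works, concentrate on the red detector, filters and excitation wavelength. If both are blank, suspect the shared light path or laser.

Failing that, reload settings from a previously successful image, restart the system, then call the facility manager. Get the slide imaging before loading another sample, and lower the power and gain before returning to tissue.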